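How can an inhibitor do its job and still give the wrong answer? Lipase blockers are applied to contracted arteries to protect a relaxing lipid from breakdown. At high doses they reportedly loosen the arteries on their own, for reasons unknown, which can look like a stronger response to the lipid.

In neurons, the extra action has been identified. S0859, used against bicarbonate transporters, can also abolish responses at GABA-A receptors, so receptor effects get attributed to transport. The common ground is a mistake in inference: everything that follows treatment is assigned to the intended target.

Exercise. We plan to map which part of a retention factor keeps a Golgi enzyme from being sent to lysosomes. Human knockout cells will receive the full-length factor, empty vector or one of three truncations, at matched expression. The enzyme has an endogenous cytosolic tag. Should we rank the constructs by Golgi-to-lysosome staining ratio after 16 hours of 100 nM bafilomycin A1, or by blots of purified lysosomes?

Solution. The staining option compares every construct under a blocker that may itself affect the property being ranked. Such a blocker can imitate success and flatten real differences.

Bafilomycin is there to stop digestion, but the pump it inhibits also acidifies the Golgi. With this exposure, poorly retained enzyme can build up in the Golgi, probably because it cannot get out. Just as drug-induced slackening passes for lipid action, stalled export would pass for retention, and an essential region could seem dispensable. Lowering the dose helps with arteries, but is no assured cure when both effects come from one target.

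Use purified lysosomes from cells never given bafilomycin. Feed dextran-coated magnetite for 24 hours, chase for 24 hours, break the cells without detergent and collect lysosomes magnetically, checking for Golgi and ER markers. Blot for enzyme and fragments, which microscopy can miss, against a lysosomal membrane marker. A weak band could mean either good retention or rapid digestion. For every construct, therefore, compare untreated cells with cells given E64d, leupeptin and pepstatin A for the last 24 hours.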